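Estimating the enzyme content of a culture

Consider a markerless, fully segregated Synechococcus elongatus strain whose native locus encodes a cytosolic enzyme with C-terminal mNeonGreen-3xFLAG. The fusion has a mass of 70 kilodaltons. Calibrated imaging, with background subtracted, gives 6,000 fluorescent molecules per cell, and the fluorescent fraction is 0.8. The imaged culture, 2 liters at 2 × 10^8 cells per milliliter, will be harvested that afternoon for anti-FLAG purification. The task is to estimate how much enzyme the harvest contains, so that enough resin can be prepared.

A hasty doubling of the count would overstate this harvest twofold. Doubling belongs to a different question, in which a tagged strain is used to estimate abundance in wild-type cells. In S. elongatus, this tag tends to reduce a protein to about half its normal level, so a wild-type estimate provisionally divides the count by 0.5. That default has limited support and is best checked by mass spectrometry of both strains.

Here, the cells that were imaged come from the very culture being harvested, and the resin will capture the fusion itself. Any effect of tagging on abundance is already included in the measurement. The ordinary calculation is correct.

1. Allow for molecules that do not fluoresce, since they still carry the FLAG epitope. Dividing 6,000 by 0.8 gives 7,500 fusion molecules per cell.

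2. Find the number of cells. Multiplying 2,000 milliliters by 2 × 10^8 cells per milliliter gives 4 × 10^11 cells.

3. Multiply these results to obtain 3 × 10^15 fusion molecules in the culture.

4. Divide by Avogadro's number, 6.022 × 10^23 per mole, to obtain about 5 nanomoles.

5. Convert to mass. At 70,000 grams per mole, the harvest contains about 0.35 milligrams of fusion protein.

6. Divide this mass by the resin's stated binding capacity. A resin rated at 0.5 milligrams per milliliter would require 0.7 milliliters of packed bed, so 1 milliliter provides a margin.

7. Check a sample of lysate on a western blot probed for the fluorescent protein. Free fluorophore contributes to the image and would make the estimate of intact enzyme too high.

Plan for about 0.35 milligrams of starting material. The amount recovered will be smaller, because lysis, binding and elution are each incomplete.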